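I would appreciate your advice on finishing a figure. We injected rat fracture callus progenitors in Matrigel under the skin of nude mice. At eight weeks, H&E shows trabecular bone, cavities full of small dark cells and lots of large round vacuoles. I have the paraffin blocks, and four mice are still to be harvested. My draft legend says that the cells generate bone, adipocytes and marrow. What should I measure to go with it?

Test the vacuoles with perilipin and Oil Red O before you count any as adipocytes. Even at eight weeks, leftover Matrigel can look like fat on H&E, so your adipogenic claim could be entirely mistaken.

Perilipin will work on your blocks. Oil Red O requires frozen tissue from the remaining mice, as paraffin processing washes lipid out. Carry a fat pad through both procedures as a control. Perilipin-positive rims with supporting lipid staining establish fat. If neither appears, report non-adipocytic spaces, with gel as the likely but unproven explanation. Either outcome is possible, so for now label them as clear spaces of undetermined identity.

Next, establish whether the dark cells are simply an infiltrate. Compare them with femoral marrow for megakaryocytes, sinusoids and erythroid, granulocytic and lymphoid precursors. Run fresh graft cells through flow cytometry for lineage-negative, Sca-1-positive, c-Kit-positive progenitors, collecting many events because they are rare. These findings justify "marrow-like," whereas a functional niche requires long-term reconstitution.

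Lastly, co-stain rat RT1a with osteopontin, and use mouse-specific CD45. Expect rat bone housing mouse blood cells.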